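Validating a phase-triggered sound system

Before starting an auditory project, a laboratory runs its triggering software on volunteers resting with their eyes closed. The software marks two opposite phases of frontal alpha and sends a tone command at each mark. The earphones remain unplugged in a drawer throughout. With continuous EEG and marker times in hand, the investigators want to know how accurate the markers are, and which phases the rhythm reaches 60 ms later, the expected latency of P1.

The choice of estimator depends on whether an evoked response falls within the filter's reach. A zero-phase alpha filter blends roughly 200 ms of past and future signal. After a loud sound, conditions that were opposite at onset can appear almost in phase 60 ms later, probably because the later response leaks backward. This can happen with accurate targeting and correct onset estimates, and it calls for a causal estimator.

Here the earphones were unplugged. The commands produced no sound, so there is no evoked response to leak. Ordinary zero-phase filtering and a Hilbert transform are appropriate.

1. Compute each volunteer's eyes-closed spectrum, remove the 1/f trend, and take the alpha peak as f.
2. Band-pass the continuous recording from 0.75f to 1.25f, running the filter forward and backward to cancel its phase delay.
3. Apply the Hilbert transform and take the angle of the analytic signal, with peaks at 0°. Do this before cutting epochs, so that their boundaries add no distortion.
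4. Discard markers near artifacts or either end of the recording. Read the phase at each remaining marker and 60 ms afterward.
5. For each condition, average exp(i × (measured − target)) at the markers, using radians. The angle of this average is the bias. Its length is the consistency, with 1 meaning identical errors on every trial.
6. Average exp(i × phase) at 60 ms and take its angle. Compare this with the mean onset phase plus 360° × f × 0.060, modulo 360°. A 10 Hz rhythm should advance by 216°.

Expect the two means to remain about half a cycle apart, with some extra scatter because alpha frequency wanders. Report these values as they stand. They describe the system's timing on an unstimulated rhythm, and the choice of estimator needs revisiting once volunteers actually hear the tones.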